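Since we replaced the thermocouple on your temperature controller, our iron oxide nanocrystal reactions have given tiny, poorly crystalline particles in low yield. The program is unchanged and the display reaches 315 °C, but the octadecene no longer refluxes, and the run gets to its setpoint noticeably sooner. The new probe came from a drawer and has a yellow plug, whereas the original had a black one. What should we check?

Your reaction is almost certainly running colder than displayed, and I'd check the thermocouple type against the controller's input setting first. However, under US color coding, yellow is type K and black is type J, and a K probe on a J input would overheat the flask. Your symptoms show the opposite, so don't trust the plug color alone.

Put the probe in ice water and then boiling water, and compare the boiling reading with these cases:

- About 125 °C indicates a J probe being read as K, which would put your reaction near 240 °C and explain everything. The probe may have another color code or a replacement plug, or the input setting may have changed. Match the setting to the probe.
- About 100 °C points to placement. Keep the tip well immersed and clear of the mantle-heated glass.
- About 80 °C indicates K being read as J. Correct that before heating again, then look for a separate placement problem.
- An error in ice water too suggests a stored offset, damaged probe or wrong extension wire.

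The simplest fallback is a new probe of the original type, with the original settings. Before risking more precursor, heat plain octadecene under nitrogen with an independent thermometer, and stay with it. It should reflux near 315 °C.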